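## Thapsigargin raises the baseline you subtract

When testing whether adipocyte respiration depends on the calcium pump SERCA, you might expect blocking this ATP consumer to lower resting oxygen consumption rate (OCR) or leave it unchanged. In primary mouse UCP1-knockout brown adipocytes, thapsigargin raises resting OCR without lowering the isoproterenol-stimulated peak. The increment measured from just before stimulation shrinks because you subtract a higher baseline, which looks like inhibition.

This holds with 5 μM thapsigargin for one hour followed by 100 nM isoproterenol, in medium containing 25 mM glucose and 2% fatty acid-free albumin. Whether it extends to other cells, doses or media isn't established, so check your own baseline.

In these cells, calcium cycling is not a major driver of the response: SERCA2 knockdown has little effect on stimulated OCR, and calcium chelation has no detectable effect. By contrast, blocking the lipases ATGL and HSL together removes most of the response, and blocking DGAT1 halves it. The usual pretreatment design gives the right answer there: lipase inhibition after stimulation and DGAT1 knockdown also reduce the response.

## Measure three OCR levels before judging SERCA dependence

Inject the inhibitor during the run. On one plate, record resting OCR, add thapsigargin or vehicle, read for an hour, and then add the agonist. Calculate the response from both the pre-drug and post-drug baselines. This distinguishes a raised baseline from a lowered peak.

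It does not separate the drug's and the agonist's contributions to that peak. Thapsigargin could add respiration by one route while removing a SERCA-dependent share, so the pre-drug calculation alone cannot exclude dependence. Also use FCCP in parallel wells to check whether an unchanged peak is simply the respiratory ceiling.

For independent confirmation, start with SERCA2 (Atp2a2) knockdown for 72 hours and, separately, 20 μM BAPTA-AM for one hour. To tell whether these are working, verify that expression falls and intracellular calcium is buffered. Another SERCA isoform could compensate for knockdown, so read the two tests together. A response that survives both argues against a major SERCA contribution.

If the drug leaves the baseline unchanged, either calculation works, including the usual one. If the peak falls, exclude toxicity and confirm dependence independently. If the baseline rises and the peak holds, report both calculations and run the knockdown and chelation tests before deciding whether the response needs SERCA.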